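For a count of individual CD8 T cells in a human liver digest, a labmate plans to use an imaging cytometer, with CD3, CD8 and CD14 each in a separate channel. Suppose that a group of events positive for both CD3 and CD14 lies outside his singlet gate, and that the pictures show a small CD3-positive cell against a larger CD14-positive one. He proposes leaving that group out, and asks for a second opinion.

He is right. Excluding CD14-positive events goes wrong in human liver when it removes single CD8 T cells that carry the marker themselves and are strong cytokine producers. Labs differ on how many there are, and his separate CD14 channel lets him check for them among the singlets.

The events in question, however, fail the singlet gate and visibly contain two cells, each with its own marker. They are T cell–monocyte doublets, and he should exclude them from the single-cell analysis as planned.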